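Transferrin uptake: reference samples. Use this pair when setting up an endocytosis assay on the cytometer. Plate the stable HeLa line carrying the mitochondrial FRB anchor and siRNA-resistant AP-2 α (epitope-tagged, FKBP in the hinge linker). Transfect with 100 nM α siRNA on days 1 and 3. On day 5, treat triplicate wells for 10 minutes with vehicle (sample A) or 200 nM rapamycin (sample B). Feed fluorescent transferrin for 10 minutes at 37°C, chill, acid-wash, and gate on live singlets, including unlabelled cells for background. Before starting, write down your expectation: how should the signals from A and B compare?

The cytometer reports all the fluorescent transferrin associated with each cell, which after an acid wash is mostly what has been internalized. Over ten minutes, that uptake depends heavily on AP-2. The siRNA removes most native α, leaving the cells reliant on the FKBP version, and rapamycin tethers that version to mitochondrial FRB. Because AP-2 cycles rapidly between membrane and cytosol, a ten-minute pretreatment should trap most of it.

One concern is that the FKBP insertion might cripple α before any drug is added. Both samples would then resemble an AP-2 knockdown, with low uptake and little difference between them. However, the hinge is a long, flexible linker, and an insertion there leaves the folded core and appendage intact. The main clathrin-binding site is on β2 and is also untouched. The defect would have to be severe to erase the contrast, which is unlikely with this placement.

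Something could also keep B bright. Residual native AP-2 cannot be rerouted, but two rounds of siRNA should leave too little to sustain normal uptake. Likewise, blocked cells retain receptors at the surface, where bound transferrin could pass for uptake, but the acid wash removes most of it. These contributions should raise the floor without closing the gap. Rapamycin also inhibits mTOR, but such a brief exposure should have little effect on transferrin uptake, so without rerouting I would expect A and B to look much alike.

Write down that A should be bright and B markedly dimmer. As a rough estimate, expect a several-fold drop in background-subtracted median fluorescence, with B approaching the level of an AP-2 knockdown while remaining above unlabelled cells. A small bright tail in B would fit cells that escaped transfection or express too little anchor.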